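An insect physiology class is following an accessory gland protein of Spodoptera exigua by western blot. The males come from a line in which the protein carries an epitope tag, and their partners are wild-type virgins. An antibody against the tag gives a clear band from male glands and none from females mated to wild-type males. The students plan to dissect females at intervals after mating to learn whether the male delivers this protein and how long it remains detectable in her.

Let the matings run to completion and dissect the females as planned.

**Question 1. When would dissection give a misleading answer, and does that apply here?**

It can mislead when everything in a spermatophore is credited to the male, because female proteins may cling to it despite washing. It also cannot show whether processing requires her. For those questions, the pair is separated after five minutes and the male is left to finish his spermatophore outside her.

Here only the male makes the tag, and the antibody detects nothing in untagged matings, so female material cannot supply the signal. Persistence inside her can also be measured only by leaving the spermatophore there.

**Question 2. How should the students collect and measure their samples?**

They should pair virgins during the dark period and record natural separation as time zero. They then dissect separate females immediately and at intervals such as half an hour, one, two, four and eight hours, with several females at each time. Early points matter because a seminal protein can be processed within about an hour.

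Each reproductive tract, including its spermatophore, is snap-frozen after the same short delay and extracted in a fixed volume with protease inhibitors. Consistent handling matters most, since digestion on the bench would look like digestion in the moth. They load equal fractions of each extract beside tagged virgin male glands and an untagged mating control, check transfer to the membrane, and plot unsaturated band intensities against time.

**Question 3. What could they conclude if the band became smaller and then vanished?**

They could conclude that the protein was delivered and cleaved, and that the tagged portion later fell below detection. Untagged fragments might remain. They could not conclude that a female enzyme made the cut, because cleavage can also happen in externally completed spermatophores, which implicates proteases supplied by the male.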